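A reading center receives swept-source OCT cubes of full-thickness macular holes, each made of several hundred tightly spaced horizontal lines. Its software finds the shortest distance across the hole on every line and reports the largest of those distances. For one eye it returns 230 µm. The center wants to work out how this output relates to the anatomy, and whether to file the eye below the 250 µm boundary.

Every line in this cube runs in the same direction. Tight spacing ensures that one passes near the center, but cannot align it with the hole's long axis.

Let g(θ, z) be the gap through the center at direction θ and depth z. Each direction has a waist, w(θ) = min over z of g(θ, z). The minimum linear diameter is D = max over θ of w(θ). The software returns approximately w(0), which cannot exceed D. The two agree for round or horizontally elongated holes, but roughly three quarters are widest in another direction. An elliptical waist of 280 by 200 µm, turned 45°, would give this very reading of 230 µm.

To obtain D, acquire about 24 radial sections centered on the hole and measure the narrowest gap in the widest one. Until then, file the eye as "230 µm, dense horizontal cube, possibly above 250 µm."

The rough allowance of 45 to 50 µm for standard rasters has limited support and probably overcorrects cubes. Estimate a local value by averaging radial-minus-horizontal differences in eyes imaged with both patterns.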